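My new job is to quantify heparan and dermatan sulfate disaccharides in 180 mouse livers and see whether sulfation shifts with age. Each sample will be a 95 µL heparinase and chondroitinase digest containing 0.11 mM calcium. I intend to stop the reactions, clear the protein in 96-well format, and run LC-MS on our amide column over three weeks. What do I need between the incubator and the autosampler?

My first instinct is to heat the digests and use any plate with the right cutoff. EDTA looks dispensable, since heat denatures the enzymes and nonvolatile additives can suppress ionization. But an amide column receiving calcium-containing digests loses separation relatively quickly without EDTA and holds it with EDTA. That comes from hands-on use of Waters BEH Amide, with no side-by-side trial behind it, and it is enough for me to act on. I need the last liver resolved as well as the first.

Could I just leave out the calcium? That would help only if free calcium is the culprit. EDTA might instead be masking metals in the column and plumbing, and adding it covers both possibilities. The filter is no substitute, since calcium ions go straight through.

Nor can I pick the plate on cutoff and recovery alone. Polyethersulfone and polypropylene plates leach a lot of PEG-like material into water/acetonitrile, which can suppress my signal. Cellulose largely avoids this and returns nearly all the internal standard.

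So my procedure is as follows.

1. I will order the 30 kDa cellulose plate by its number, Millipore MSUN03010, because its membrane is described as both regenerated cellulose and cellulose acetate.
2. Once digestion ends, I will add 5 µL of 50 mM EDTA to each 95 µL digest, giving 2.5 mM.
3. I will heat the samples at 95 °C for 10 minutes.
4. I will spin them at 3364 × g for 5 minutes.
5. I will move the supernatants to the cellulose plate and repeat that spin.
6. I will mix each filtrate 1:1 with acetonitrile in glass and inject it.

Today I will order the plates and make enough 50 mM EDTA for all 180 livers.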